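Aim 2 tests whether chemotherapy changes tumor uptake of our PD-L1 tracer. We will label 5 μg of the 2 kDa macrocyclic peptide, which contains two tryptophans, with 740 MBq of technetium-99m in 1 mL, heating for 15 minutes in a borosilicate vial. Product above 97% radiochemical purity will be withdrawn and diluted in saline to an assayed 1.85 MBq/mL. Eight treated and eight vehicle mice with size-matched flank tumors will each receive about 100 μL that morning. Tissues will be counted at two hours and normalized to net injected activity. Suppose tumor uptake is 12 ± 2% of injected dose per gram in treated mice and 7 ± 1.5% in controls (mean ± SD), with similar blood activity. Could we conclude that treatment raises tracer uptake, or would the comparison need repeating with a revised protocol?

The counter detects technetium whatever it is attached to, so we should ask whether something other than intact tracer could produce the extra counts. Free pertechnetate and colloid start at under 3% of the activity, and they go mainly to thyroid and stomach or to liver and spleen. They are poor candidates for a tumor difference this large. Blood in the tumor also contributes counts, but similar blood activity argues against slower clearance, and size matching removes another obvious source of bias.

What about damage during labeling? Heating a tryptophan peptide with 740 MBq in 1 mL carries some risk of oxidation, which a simple purity assay might miss. But both groups receive the same product, and lost binding would tend to shrink a specific difference. The roughly 400-fold dilution also slows further radiolysis. Aging of the preparation could mimic a treatment effect only if injection time tracked group.

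That dilution leaves at most about 6 nM peptide, where sticking to vials and syringes is plausible. However, we assay the diluted solution and normalize to net injected activity, so material left behind is accounted for. Each mouse gets roughly 0.6 pmol, which makes target saturation unlikely too.

Could it be scatter? The difference is 5 percentage points with a standard error of about 0.9, giving a 95% interval of roughly 3 to 7. That is comfortably above zero. Chemotherapy might produce it through perfusion or permeability as well as through more PD-L1, but each would be a real increase in uptake, which is all we are claiming.

With those results we could conclude, with high confidence, that treatment raises tumor tracer uptake at two hours, and we would not need a repeat. We should run the protocol as planned, alternating treated and vehicle mice as we inject.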